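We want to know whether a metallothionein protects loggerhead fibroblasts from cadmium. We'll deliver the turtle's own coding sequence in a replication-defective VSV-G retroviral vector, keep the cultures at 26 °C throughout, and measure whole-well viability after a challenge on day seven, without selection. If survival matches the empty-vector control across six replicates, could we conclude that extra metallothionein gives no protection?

Many would ask whether the protein can function in a turtle cell, but you are using the animal's own version.

I would look instead at the single temperature serving both the cells and a delivery system taken from a much warmer animal. When a tool is run outside the conditions it is adapted to, the treatment may barely be applied, and an unapplied treatment looks just like an ineffective one.

Your vector transduces these fibroblasts poorly at 26 °C, probably because its enzymes are suited to mammalian body heat. Without selection, each well will consist largely of unmodified cells. Their deaths could conceal strong protection in the remainder, and you would dismiss a gene that works.

Choose the infection temperature separately from the growth temperature. Put both vector groups at 37 °C for 12–20 hours with 4–8 µg/mL polybrene, then change the medium and return them to 26 °C for the rest of the week. The cells tolerate this brief warming. Expect roughly a third to be transduced, though that figure rests on thin evidence. Before interpreting a null result, confirm the protein and use a parallel EGFP well, warmed identically, to check that enough cells were reached for protection to show.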